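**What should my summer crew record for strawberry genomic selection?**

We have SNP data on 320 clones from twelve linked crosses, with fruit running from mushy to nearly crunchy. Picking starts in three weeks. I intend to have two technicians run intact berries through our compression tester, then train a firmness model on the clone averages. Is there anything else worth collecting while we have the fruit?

**Best answer:** Yes. After each berry leaves the machine, have your jointly trained technicians rub it for skin strength and squeeze it gently for flesh firmness, giving separate scores from 1 (weakest or softest) to 9. Build your main models on those two traits. Fingers can recover considerably more genetic information, perhaps because whole-berry compression mixes tissues that some loci affect in opposite directions. Support for this is narrow, so calculate heritability and cross-validated prediction accuracy for all three measurements. Stop hand scoring only if the machine does at least as well on both counts.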